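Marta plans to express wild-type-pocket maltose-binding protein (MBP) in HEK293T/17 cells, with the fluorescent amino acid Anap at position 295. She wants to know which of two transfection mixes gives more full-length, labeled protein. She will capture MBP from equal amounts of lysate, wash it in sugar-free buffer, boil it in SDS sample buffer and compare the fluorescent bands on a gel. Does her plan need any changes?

The plan is sound. This protein does call for care in a different experiment, where it serves as a folded, two-state FRET distance standard. Purified from these cells, Anap-labeled MBP with a wild-type pocket can read closed and ignore added maltose, even after extensive washing and ion exchange. Anyone assigning it the open structure must first see maltose shift its FRET, and should use the W340A mutant if it stays closed.

Marta, however, boils her samples in SDS. That unfolds the protein, so whether its two lobes were together or apart beforehand has no bearing on her bands. Anap is part of the polypeptide chain and travels with it through the gel. She assigns no conformation and calculates no distance, which means that neither a maltose test nor a pocket mutation would improve her answer.

She should load equal fractions of each preparation, image the gel before staining at an exposure that does not saturate the detector, and compare background-subtracted intensities at the full-length position. She can go ahead with her current construct and choose the mix that gives the brighter band.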